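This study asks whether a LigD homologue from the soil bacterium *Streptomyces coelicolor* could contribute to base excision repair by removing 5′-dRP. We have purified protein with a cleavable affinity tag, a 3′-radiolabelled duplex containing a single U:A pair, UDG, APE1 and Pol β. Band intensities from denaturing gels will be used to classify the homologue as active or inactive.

Conventionally, UDG/APE1-cut DNA is assayed without metal or nucleotide. That leaves a one-nucleotide gap open and would misclassify an enzyme that, like *B. subtilis* LigD, acts only after filling. Pol β needs no filling and cannot expose the error. Because the requirement is known from just one enzyme, our primary analysis will compare three arms.

- The first arm will contain gapped DNA and 0.6 mM MnCl₂ alone.
- The second will also receive 10 µM dTTP or UTP.
- The third will contain two adjacent strands covering every template base, the labelled downstream strand bearing an extra, unpaired, 5′-phosphorylated deoxyuridine. After UDG alone, it will be assayed without nucleotide, with and without manganese.

Reactions (60 nM enzyme, 1 nM DNA, 30°C, 30 minutes) will end with 100 mM fresh NaBH₄ on ice. We will report blank-corrected release as products/(products + remaining dRP), counting phosphorylated, adenylated and sealed species.

Release confined to the last two arms will indicate dependence on filling. Attribution to LigD will require a borohydride-trapped adduct that shifts upon tag removal.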